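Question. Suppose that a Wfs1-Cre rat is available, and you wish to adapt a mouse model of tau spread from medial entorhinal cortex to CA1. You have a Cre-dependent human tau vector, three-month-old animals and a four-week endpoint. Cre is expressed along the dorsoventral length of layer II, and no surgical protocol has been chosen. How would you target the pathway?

Model answer. It is tempting to inject anywhere that Cre is present, letting one marker define the pathway in a new species. But a marker's association with a cell type is only as broad as the survey behind it. Listeria typing shows the danger: a PCR pattern that identifies one serotype among common strains also appears in less familiar strains of other serotypes.

Here the unfamiliar strains correspond to Wfs1 neurons whose projections have not been traced. If some supply the dentate gyrus, their effects would be wrongly assigned to the CA1 pathway.

In mice, the driver alone is insufficient. At AP −4.85 and ML +3.45 mm, injection at DV −3.3 gives CA1-selective spread, while −3.7 gives dentate spread with weaker CA1 labelling. Wfs1-positive stellate cells may be responsible. In rats this is grounds for a check, and the coordinates will not transfer.

Choose dorsal and ventral sites from a rat atlas and inject a Cre-dependent reporter at the intended volume and serotype. Co-stain for Wfs1 and reelin. Seek a site whose axons reach CA1 stratum lacunosum and spare the dentate molecular layer, and use it for tau. Measure both subfields, classify placements blind, and analyse different depths separately.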